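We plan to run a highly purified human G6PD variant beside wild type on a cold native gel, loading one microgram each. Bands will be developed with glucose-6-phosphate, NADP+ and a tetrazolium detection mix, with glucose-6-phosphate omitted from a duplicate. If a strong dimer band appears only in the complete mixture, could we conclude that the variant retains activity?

Inferring function from an intact structure can mislead, as with designed proteins that resist heat yet hardly bind their targets. On partially native SDS gels, healthy G6PD is about 70% monomer, and an excess fraction of slow dimer can signal defective structural NADP+ binding. Results vary among laboratories, so check that reading if you ever use those gels.

That trap requires a signal that inactive protein can produce. Your colour comes from NADPH made during catalysis, and the duplicate establishes its dependence on substrate. An inactive dimer would remain unstained. Go ahead, and if that band appears, conclude that the variant is active under your staining conditions.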